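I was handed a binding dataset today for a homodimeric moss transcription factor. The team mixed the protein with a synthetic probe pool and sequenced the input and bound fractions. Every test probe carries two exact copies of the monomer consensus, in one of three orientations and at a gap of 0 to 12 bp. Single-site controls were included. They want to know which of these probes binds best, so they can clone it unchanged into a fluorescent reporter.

The zero and one base gaps make me pause. In genomic peaks, I would distrust a low count there, because a tightly packed dimer can prefer one half that looks nothing like the monomer motif. Searching for two consensus copies would skip those sites, and I would have to learn full-length motifs and test the odd half.

Here, though, every candidate was synthesized with two exact copies. None can escape my count, and the team is choosing only among those candidates. If a tight probe is poorly recovered, that is a real answer about that probe. Ordinary counting will do.

I will assign reads to probes by orientation and gap, then divide each probe's share of bound reads by its share of input reads. I will flag probes with thin input coverage, rank the rest, and compare them with the single-site controls. The winner should go into a gel shift beside a single-site probe to confirm dimer binding. I will label the result as a ranking of these probes and send it on for cloning.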